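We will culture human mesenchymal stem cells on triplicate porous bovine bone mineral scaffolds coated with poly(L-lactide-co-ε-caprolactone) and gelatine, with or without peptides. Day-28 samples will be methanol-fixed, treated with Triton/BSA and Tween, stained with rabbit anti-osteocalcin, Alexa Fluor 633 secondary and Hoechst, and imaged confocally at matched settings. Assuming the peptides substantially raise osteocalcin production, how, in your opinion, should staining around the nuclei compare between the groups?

Indirect immunofluorescence reports where the primary antibody binds. Osteocalcin passes through the endoplasmic reticulum and Golgi before secretion, so in permeabilised cells it usually appears as granular cytoplasmic staining, often strongest beside the nucleus. Hoechst locates the cells, and matched confocal settings allow brightness to be compared between groups.

The scaffold could contribute some signal through autofluorescence or by adsorbing secondary antibody. To mislead you, that background would have to rival the cellular staining or differ markedly with the peptides. Neither is likely here. Autofluorescence from these materials is mainly blue and green and is much weaker under 633 nm excitation, methanol avoids aldehyde-induced fluorescence, and BSA and Tween limit sticking. Both groups also share the same mineral and coating. Any remaining background should follow the pore surfaces, and optical sectioning will largely separate it from the cytoplasm around the nuclei.

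The peptide group should therefore show clearly brighter, more extensive osteocalcin staining around its nuclei, probably with a larger proportion of positive cells. Some signal may also extend into the surrounding matrix as secreted protein accumulates. Cells without peptides should show weaker or patchier staining, though probably some, since four weeks on bone mineral can itself encourage osteogenic differentiation. Expect variation between pores, so compare signal per cell across several fields at similar depths, treating each of the three scaffolds as one replicate.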